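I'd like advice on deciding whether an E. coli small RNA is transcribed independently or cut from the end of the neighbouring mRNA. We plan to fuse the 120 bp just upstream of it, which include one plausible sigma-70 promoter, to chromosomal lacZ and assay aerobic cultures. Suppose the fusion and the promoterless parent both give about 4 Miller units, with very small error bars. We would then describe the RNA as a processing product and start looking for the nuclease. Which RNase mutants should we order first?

A fusion's reading is the sum of its promoter's output and that construct's background, which need not equal the promoterless parent's. In this kind of reporter it can be half as large or less. Your 4 units could therefore be all background, or partly a real promoter, and small error bars cannot separate those cases. On those data, the RNA's origin would remain unresolved.

Before ordering RNase strains, rebuild the fusion with one change, an adenine-to-thymine substitution at −11 in the candidate −10 element. Keep the ends identical. Measure it in the same host and session as the original and the parent, from at least three separately grown cultures each.

If the substitution consistently lowers expression, the fragment has a working promoter, even though it only ties with the parent. Confirm the assignment by checking that an in vitro transcript vanishes with the same substitution.

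If expression holds steady, you have detected no activity from that element. In that case, map the RNA's start site or retest with any suspected repression lifted before committing to the nuclease search.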